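A genome analyst naturally assumes that a DNA fragment read only three or four times is a sequencing error. With shallow sequencing, however, many authentic fragments are that scarce, and requiring five copies erases real differences between bacteria. A threshold that separates truth from noise when signals are strong cuts into the truth when they are weak.

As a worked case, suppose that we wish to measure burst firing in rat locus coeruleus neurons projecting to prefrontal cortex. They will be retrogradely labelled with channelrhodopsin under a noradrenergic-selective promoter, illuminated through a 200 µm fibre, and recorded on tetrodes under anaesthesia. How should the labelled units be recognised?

Here too a threshold must be applied to a weakened signal. Retrograde labelling corresponds to shallow sequencing, since from the spinal cord it gives a third to a half of the photocurrent obtained by local injection, and it may also give smaller currents from the cortex. The conventional latency limit corresponds to the five-copy rule. Cells that charge slowly miss it, leaving a smaller sample dominated by strong expressers.

The analyst must still filter out errors, whereas the error that latency guards against, synaptic excitation, seems unlikely here: labelled cells appear to inhibit their neighbours. Units excited only by pulses of 0.1–1 s should therefore count as tagged. As a starting point, apply twenty 1 s pulses at about 20 mW, 15–20 s apart, and accept reproducible increases over the preceding second with matching waveforms. The evidence is limited and varies by laboratory, so confirm selective expression histologically and check several slow units by antidromic collision.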